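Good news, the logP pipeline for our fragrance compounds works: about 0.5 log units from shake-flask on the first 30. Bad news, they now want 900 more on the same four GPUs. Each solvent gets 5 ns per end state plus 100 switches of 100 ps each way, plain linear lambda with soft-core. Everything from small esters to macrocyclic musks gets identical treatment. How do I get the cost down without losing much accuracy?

I'd share the decoupled states and sample adaptively, aiming for three to four times less simulation.

1. Build decoupled snapshots by placing vacuum-sampled conformers randomly into one reusable trajectory per solvent.
2. Start small, simple compounds with 1 ns coupled in water, 2 to 3 ns in octanol and 25 switches each way. Try 50 ps in water, but keep 100 ps for slower octanol.
3. Add switches until the bootstrapped BAR error in logP is below 0.2, lengthening them if overlap is poor.
4. Keep full end-state sampling for macrocycles, since BAR errors won't reveal missed conformers.
5. Use hydrogen mass repartitioning with 4 fs steps, and run several jobs per GPU under NVIDIA MPS for further gains.

Validate on your original 30 first, against both the existing calculations and experiment.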